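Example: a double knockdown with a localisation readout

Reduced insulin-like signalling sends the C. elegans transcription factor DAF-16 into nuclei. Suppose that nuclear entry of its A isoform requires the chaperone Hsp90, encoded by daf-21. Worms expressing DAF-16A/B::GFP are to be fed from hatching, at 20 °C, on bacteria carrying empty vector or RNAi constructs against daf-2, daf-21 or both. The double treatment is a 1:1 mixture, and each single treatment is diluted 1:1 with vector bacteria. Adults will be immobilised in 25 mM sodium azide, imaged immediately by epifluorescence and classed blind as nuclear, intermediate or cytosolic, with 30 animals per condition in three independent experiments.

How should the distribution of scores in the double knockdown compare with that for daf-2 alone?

Your scoring method relies on the visible GFP reporting the isoform of interest in cells that respond to feeding RNAi. The reporter includes B as well as A, so Hsp90-independent entry of B could in principle hide a block on A. However, B would have to dominate the cells you score. A is prominent in the intestine and hypodermis, whereas B is concentrated in tissues such as the pharynx and neurons. The large intestinal nuclei are both easy to score and responsive to RNAi, so this should not overturn the result.

The method also assumes that the worms are not relocating DAF-16 because of stress. Azide can drive nuclear entry with prolonged exposure, but imaging immediately limits this, and the vector group will reveal it. Hsp90 depletion can itself stress worms and impair development, although diluted feeding from hatching should give a partial knockdown with scorable adults. Your daf-21 single treatment shows whether it shifts localisation on its own. Since the single treatments are also diluted, a weaker response in the double cannot be put down to half the daf-2 bacterial dose.

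You should therefore see the double knockdown shift away from nuclear and towards intermediate and cytosolic scores compared with daf-2 alone, which should be enriched for nuclear and intermediate animals. Vector and daf-21 alone should be mostly cytosolic. Expect substantial but probably incomplete suppression, because some Hsp90 will remain.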